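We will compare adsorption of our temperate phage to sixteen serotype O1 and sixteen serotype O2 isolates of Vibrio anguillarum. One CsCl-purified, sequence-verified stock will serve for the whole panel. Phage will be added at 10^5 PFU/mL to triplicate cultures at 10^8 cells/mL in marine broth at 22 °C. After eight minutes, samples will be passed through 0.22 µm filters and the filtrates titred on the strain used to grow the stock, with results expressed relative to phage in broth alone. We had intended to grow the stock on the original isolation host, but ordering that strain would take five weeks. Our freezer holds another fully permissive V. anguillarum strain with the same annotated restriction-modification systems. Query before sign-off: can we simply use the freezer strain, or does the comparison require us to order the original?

The propagation host would matter if it changed what your particles bind to, or distorted the count differently for O1 and O2. DNA modification is the obvious candidate, and matching annotations do not guarantee matching methylation. But restriction acts after injection, and you are counting phage that stayed outside, on the very strain that produced them. Restriction in the panel isolates therefore never enters the measurement.

Could growth on the freezer strain change the phage? Many passages, or a poorly permissive host, could select altered receptor binding. Ordinary amplification on a fully permissive strain offers little such pressure, and your stock is sequence-verified. CsCl purification removes most host debris that might interfere with binding. A resident prophage could copurify, but substantial contamination should show in the sequencing, and it would not normally plaque on its own immune host.

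As for timing, a very short incubation would reveal little binding, while a long one would let progeny refill the filtrate. Eight minutes at 22 °C should fall well short of a typical latent period. Your phage input has a similar tradeoff. Much more could saturate receptors, while much less could be obscured by phage that the test cultures release spontaneously. At one phage per thousand cells you are far from saturation, so background is the only side worth checking. Some isolates might release phage that plaque on your indicator and make adsorption look weaker. That possibility would exist with the original host too, so waiting five weeks would not remove it.

Use the freezer strain. I am confident the comparison does not require the original. When you run the panel, plate a filtrate of each isolate without added phage on the same indicator to check for background plaques.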